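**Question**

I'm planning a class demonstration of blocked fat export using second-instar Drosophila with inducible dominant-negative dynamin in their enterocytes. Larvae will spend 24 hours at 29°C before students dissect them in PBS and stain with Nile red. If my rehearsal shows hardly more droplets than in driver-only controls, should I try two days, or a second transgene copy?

**Best answer**

You'd be looking just once, long after the trigger. An empty result then can mean that the material has already built up and been used. Bacteria making brown pyomelanin do something similar: its precursor peaks at first colour and is nearly gone from dark cultures, probably through oxidation. Your droplets are that precursor, and you could end up discarding a working stock.

Go shorter first. With dynamin blocked, droplets rise within three to six hours and are strongly reduced by 24, possibly because uptake stops working too. Keep larvae at 18°C, then move both genotypes onto prewarmed food at 29°C six hours before dissection. If droplets are still sparse, check three hours before trying longer induction.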